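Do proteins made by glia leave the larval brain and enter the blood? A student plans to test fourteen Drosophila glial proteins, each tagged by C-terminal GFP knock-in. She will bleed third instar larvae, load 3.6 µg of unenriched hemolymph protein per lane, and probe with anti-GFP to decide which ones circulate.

A true band requires two events: the protein circulates, and the blot detects it. Let c be the fraction of candidates that circulate and d the chance of detecting one that does. The expected fraction with bands is c × d.

Under these conditions, d is roughly one half or less. Even if every candidate circulated, many lanes would be blank.

To isolate d, use proteins for which c = 1. A single control cannot supply a rate, so blot several known circulating proteins, tagged like the candidates, beside an untagged line. Use 3.6 µg and a several-fold higher load. At each, estimate d as the number with correctly sized bands above background divided by the number tested. If candidates appear at a similarly low rate, misses could explain their blanks, though that confirms none individually.

Why would a circulating protein go unseen? The cause is unknown. GFP might disturb the protein or be clipped off, or background might hide faint bands.

If nearly all controls appear at one load, use it and take blanks more seriously. If many stay missing, call blank glial candidates inconclusive and assay them another way.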